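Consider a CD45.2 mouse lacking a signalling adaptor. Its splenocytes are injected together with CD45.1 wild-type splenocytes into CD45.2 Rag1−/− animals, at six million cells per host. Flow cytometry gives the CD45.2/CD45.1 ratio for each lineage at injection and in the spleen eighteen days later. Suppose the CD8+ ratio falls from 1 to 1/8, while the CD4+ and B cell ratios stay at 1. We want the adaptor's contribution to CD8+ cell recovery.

Add matched recipients in which wild-type littermates supply the CD45.2 cells. The algebra shows why they are necessary.

Let congenic background multiply a lineage's ratio by b, and let adaptor loss multiply it by g. Assuming these factors combine multiplicatively, output ratio = input ratio × b × g.

Defining L = log2(output ratio/input ratio) gives L = log2(b) + log2(g). Our value of −3 is therefore one equation with two unknowns. For CD8+ cells, b can be roughly 1/2 to 1/10. If b is 1/2, adaptor loss costs fourfold. If b is 1/8, it costs nothing.

Other lineages cannot supply b, because theirs can remain near 1 while the CD8+ value falls. More mutant recipients merely sharpen the estimate of the sum.

In the littermate group, g = 1, so L = log2(b). It follows that log2(g) = mean mutant L − mean littermate L. Estimate this difference with a confidence interval, using experiment as a block. Because b varies and its quoted range rests on limited evidence, measure it in every experiment.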